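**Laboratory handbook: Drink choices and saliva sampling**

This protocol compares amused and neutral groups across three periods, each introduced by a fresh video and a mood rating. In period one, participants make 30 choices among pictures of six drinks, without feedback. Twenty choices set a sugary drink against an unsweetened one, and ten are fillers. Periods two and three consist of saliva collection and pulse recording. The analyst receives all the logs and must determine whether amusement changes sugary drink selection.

The standard analysis pools every critical choice, which can understate an effect when those choices are spread over several inductions. Later videos may renew reported mood while having much less influence on decisions. Here, all choices fall in one short block after the first video, so the standard analysis is appropriate.

1. Compare the groups' period-one mood ratings. These show whether the induction worked at the time people were choosing.

2. Keep all 20 critical choices and set aside the fillers. None of these choices follows a repeat induction, and discarding some would cost precision.

3. Fit a mixed-effects logistic regression with group as the predictor and random effects for participant and drink pair. Responses from the same person or pair are related.

4. Report the pooled group contrast and its confidence interval. No adjustment for decline between blocks is needed, because there is only one choice block.

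5. Analyze saliva and pulse separately. They answer other questions, and the videos preceding them cannot alter choices already recorded.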